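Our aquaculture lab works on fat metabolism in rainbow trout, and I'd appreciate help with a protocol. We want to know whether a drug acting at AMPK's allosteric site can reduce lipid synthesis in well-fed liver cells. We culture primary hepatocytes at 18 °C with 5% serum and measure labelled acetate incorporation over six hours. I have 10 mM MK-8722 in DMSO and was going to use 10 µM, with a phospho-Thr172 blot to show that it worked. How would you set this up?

Find the lowest dose that strongly phosphorylates AMPK's substrates in your trout cells, and do the acetate assay there. In mammalian cells, 10 µM MK-8722 can impair respiration. That can activate AMPK through AMP, so lipid synthesis might fall partly because your cells are short of energy. A strong Thr172 band could make that outcome look like success.

1. Prepare DMSO stocks at 0.1, 0.3, 1, 3 and 10 mM. Dilute each 1:1,000 into medium to obtain 0.1 to 10 µM in 0.1% DMSO.
2. Incubate for six hours at 18 °C with your usual serum. Include matched vehicle wells, plus phenformin as a reference for energy stress.
3. Blot for phospho-ACC, phospho-raptor and the equivalent of phospho-Thr172, having confirmed that the antibodies recognise the trout proteins.
4. Select the first dose in the series with strong substrate signals and Thr172 still close to vehicle. This choice matters most. Be wary of doses where Thr172 keeps climbing after ACC has plateaued, although protection from phosphatases can contribute to that pattern.
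5. Measure oxygen consumption at your selected dose. Alternatively, extract nucleotides and compute (ATP + 0.5 × ADP)/(ATP + ADP + AMP). Active AMPK can keep this ratio steady during mild stress, so interpret a normal value cautiously. A viability stain cannot tell you that the mitochondria are unharmed.
6. Compare acetate incorporation at that dose with vehicle, and base your mechanistic conclusion on this comparison.

If cells are too scarce for the series, add 1 µL of the 1 mM stock per mL of medium for about 1 µM. Resist going tenfold higher to allow for serum binding you have not measured. This fallback comes from brief treatments of a few mammalian cell types and may not transfer to fish, so treat the result as provisional until you can run the blots and the respiration check.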